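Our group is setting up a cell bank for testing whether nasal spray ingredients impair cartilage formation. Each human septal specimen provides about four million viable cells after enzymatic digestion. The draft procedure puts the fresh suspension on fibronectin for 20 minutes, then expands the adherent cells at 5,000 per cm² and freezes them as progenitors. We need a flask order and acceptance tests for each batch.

Both follow from what holds a cell on the dish. Any cell that grips fibronectin quickly survives the rinse, progenitor or otherwise, and in fresh septal digests that is about half. A 1% progenitor frequency therefore underestimates yield roughly fiftyfold, and the articular figure of 10% roughly fivefold. Staining for the receptor subunit CD49e also misleads, perhaps because other integrins contribute or digestion reduces detection.

1. For viable input N, predict A = 0.55 × N attached cells, allowing 35–70% for donor variation. Here A is 2.2 million, with a range of 1.4–2.8 million.

2. Divide A by seeding density to obtain area. You need 440 cm², possibly 560 cm², so order eight T75 flasks, plus some for controls.

3. Cells that fail to bind end up in the liquid, so measure yield as N minus the count in the pooled supernatant and washes. Lost cells inflate this answer, so verify it by microscopy.

4. Enrichment is relative, so grow the unattached cells and an unsorted aliquot too, and compare at equal passage.

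5. Stain before and after culture. CD44 and CD90 rise to high levels regardless of selection, so they cannot certify a progenitor bank. Differentiate all three populations towards bone, fat and cartilage, since findings on the unattached cells' potential disagree.

6. Base acceptance on three-dimensional matrix production, such as glycosaminoglycan content and staining after 21 days in alginate. Expect no advantage over unsorted cells in matrix or overall growth. Measure collagens I and II in every population, because collagen findings are inconsistent.

It follows that unsorted digest is a sensible default for this bank. If progenitors are essential, clone at low density and test sustained proliferation. The evidence is thin and differs between laboratories, so repeat the comparison across several donors and recalibrate attachment with your own digestion, coating and washes.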